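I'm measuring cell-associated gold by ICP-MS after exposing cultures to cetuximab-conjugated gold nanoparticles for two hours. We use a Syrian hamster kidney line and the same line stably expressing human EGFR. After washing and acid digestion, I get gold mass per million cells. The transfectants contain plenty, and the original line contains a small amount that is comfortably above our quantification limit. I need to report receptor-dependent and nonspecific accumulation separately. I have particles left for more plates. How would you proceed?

The most useful addition is a competition condition in both lines. It would be easy to label all the gold in the original line nonspecific, but those cells may carry hamster EGFR that cetuximab recognizes. Its failure to bind mouse EGFR does not settle what happens in hamsters, and ICP-MS counts gold whichever way it arrived.

1. Plate each line for vehicle, targeted particles, and targeted particles plus free cetuximab.
2. Add the free antibody an hour before the particles and leave it in throughout exposure. Start near 80 µg/mL and titrate until more antibody gives no further inhibition.
3. Include wells with an isotype antibody as competitor, which should have no effect. Also test gold bearing an irrelevant antibody, whose signal the blocked wells should approach.
4. Wash, count and digest as before. Normalize to cell number and subtract each line's vehicle blank. Call the unblocked value U and the blocked value B.
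5. For each line, report U − B as receptor-dependent accumulation, (U − B)/U as the dependent fraction, and B as the nonspecific estimate. The transfectants' background is their own B. These values include both surface-bound and internalized gold.
6. Check whether U − B is positive in the original line across independent runs. If so, stain those cells with cetuximab. Staining and competition support a role for hamster EGFR, although only knockdown or knockout confirms it.

If the original line holds only around a hundredth as much gold, the transfectants' corrected value will hardly move. Your nonspecific estimate, however, could change severalfold.

Evidence for the hamster route is narrow and lacks genetic confirmation, and gold particles may be sticky enough to explain the whole residual. If competition leaves the original line unchanged and irrelevant particles accumulate equally in both lines, you can use it as background.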